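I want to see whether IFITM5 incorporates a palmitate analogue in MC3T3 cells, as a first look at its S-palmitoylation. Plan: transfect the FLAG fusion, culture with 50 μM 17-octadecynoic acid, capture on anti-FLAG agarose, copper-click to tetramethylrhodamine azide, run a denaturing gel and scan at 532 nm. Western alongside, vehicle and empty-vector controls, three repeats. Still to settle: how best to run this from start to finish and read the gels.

Let's follow one IFITM5 molecule. It enters the membrane while the cell converts our analogue to its CoA ester, and acyltransferases attach that chain to its cysteines. Once we remove the analogue, a warm cell can start replacing the label, so we harvest quickly and cold. The thioester then survives neutral detergent, capture and clicking well, but suffers in alkali or hot reducing buffer.

Could our molecule glow for another reason? FLAG has no cysteine and is not a recognised acylation target. Attachment to lysine or hydroxyl groups is possible, but would have to rival labelling of the membrane-adjacent cysteines typical of IFITM proteins, which is unlikely. Vehicle lanes reveal dye sticking, and hydroxylamine tests the linkage.

So we go ahead. About a day after transfection, we label for roughly six hours to overnight, ideally with delipidated serum. We rinse cold, lyse at pH 7.4 with detergent and protease inhibitors, capture, and wash into buffer free of Tris and EDTA. We click for an hour with about 100 μM azide, 1 mM copper sulphate, 1 mM TCEP and 100 μM TBTA, then wash and elute gently in SDS without thiols. We split the eluate for an hour with or without 1 M neutral hydroxylamine, run a 15% gel, scan and blot.

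We expect fluorescence around 15 to 18 kDa, matching the FLAG band and absent from both controls. That shows incorporation, and fading after hydroxylamine with FLAG signal preserved supports S-palmitoylation, though not the fraction modified.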